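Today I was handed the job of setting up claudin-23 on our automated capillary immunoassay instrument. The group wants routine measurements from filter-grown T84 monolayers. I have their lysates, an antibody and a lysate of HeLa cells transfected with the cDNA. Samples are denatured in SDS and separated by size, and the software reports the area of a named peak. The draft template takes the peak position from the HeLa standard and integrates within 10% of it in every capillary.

The integration window is the part I cannot accept yet. This is still an SDS size separation, and claudin assemblies that survive on a slab gel could survive in a capillary. On blots, claudin-23 can be at 32 kDa in HeLa transfectants and around 130 kDa in T84, probably as an oligomer. The template could report zero while a real peak sits far outside its window.

I will look near 130 kDa and label the HeLa peak as the monomer reference. Support for the high value is limited to one line and one antibody, and this instrument has its own buffer and matrix, so I need to locate the peak directly.

1. I will choose the separation module closest to 15 to 250 kDa and inspect the entire trace before naming any peak.
2. I will ask for T84 cells with two independent knockdowns and a non-silencing control, with depletion checked by qPCR. These matter most, because nothing in my current box can establish a native peak's identity.
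3. I will have them grown to equal confluence for equal times on filters, as differentiation raises claudin-23.
4. I will test recognition and cross-reactivity with claudin-null cells expressing one claudin at a time.
5. I will set windows around the peaks that shrink in both knockdowns, regardless of size, and have spare filters stained to confirm loss at the junctions. Peaks that hold steady despite good depletion will be excluded as probable background.
6. I will integrate the validated peaks within the linear range, and write their apparent masses and the lysis, reduction and heating conditions into the protocol.

A peak at 130 kDa would give 130/32, or about four subunits. That would not prove a tetramer, given anomalous migration and possible partner claudins. My label would be "knockdown-sensitive peak consistent with an SDS-stable oligomer."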